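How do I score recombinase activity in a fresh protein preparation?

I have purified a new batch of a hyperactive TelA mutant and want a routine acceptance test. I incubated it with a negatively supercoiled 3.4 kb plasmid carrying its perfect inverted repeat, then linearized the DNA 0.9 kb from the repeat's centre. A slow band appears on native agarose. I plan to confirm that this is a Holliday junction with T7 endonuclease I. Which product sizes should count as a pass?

Look chiefly for 0.9 and 2.5 kb, with the smaller band fainter. These are the distances a and b from the repeat's centre to the DNA ends.

Junctions of this kind mostly yield single arms, as though all four strands were cleaved, even with just 3 units for 10 minutes at 30 °C. The textbook products, a + b, 2a and 2b, would be 3.4, 1.8 and 5.0 kb. They are likely to be minor, so requiring them could make you discard good protein.

Ordinary telomere resolution also gives 0.9 and 2.5 kb, so excise the slow band and run three lanes:

1. Run purified junction without nuclease, which should stay slow.
2. Run digested junction, which should give mostly arms.
3. Run digested, unreacted linear plasmid, which should remain 3.4 kb.

That pattern supports a real junction and can be your pass criterion. Redesigning the site with an asymmetric centre will not reliably restore two-arm products.

This expectation rests on qualitative gels from one system, and overdigestion remains possible. Try a nuclease dilution series before fixing your protocol.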